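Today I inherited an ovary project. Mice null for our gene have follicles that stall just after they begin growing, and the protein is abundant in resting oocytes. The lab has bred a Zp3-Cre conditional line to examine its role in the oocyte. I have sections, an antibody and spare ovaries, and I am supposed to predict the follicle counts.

These counts will come from oocytes that stocked the protein before Cre appeared. Excision takes time and leaves that stock intact, so follicles could pass the vulnerable step normally. I will genotype isolated oocytes and quantify staining at each follicle stage, dividing background-subtracted intensity in deleted oocytes by that in same-stage controls. I will predict arrest only if most lose the protein before the point where nulls stall. If it persists, normal counts would leave an early role in the oocyte entirely open.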